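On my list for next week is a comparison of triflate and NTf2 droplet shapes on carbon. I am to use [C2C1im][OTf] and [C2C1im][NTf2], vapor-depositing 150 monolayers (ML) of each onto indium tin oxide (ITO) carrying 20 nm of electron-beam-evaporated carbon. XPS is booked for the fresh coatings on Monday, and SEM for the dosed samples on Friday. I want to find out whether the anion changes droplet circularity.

The outlines I measure will form on whatever surface the liquid touches between dosing and Friday. Monday's XPS cannot vouch for that surface, because this carbon can open after dosing. With the triflate, ITO shows by 100 ML, and with the NTf2 liquid it shows at 200 ML. That comes from looking at micrographs, without measured damage fractions, but it makes 150 ML a poor choice.

I will try 40 ML for both, as a guess to be tested. The doses must match, since dose affects the droplets too. I also need bare ITO dosed with each liquid, plus an undosed coating that travels with the others.

Before measuring circularity, I will zoom in between large droplets for small ones on ITO-like texture, checking suspicious gaps by AFM step height. I will discard edges and damaged fields.

Holes in dosed and undosed carbon alike send me back to coating and handling. Holes only after dosing send me to a lower dose. I will compare circularity once both liquids leave the carbon intact.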